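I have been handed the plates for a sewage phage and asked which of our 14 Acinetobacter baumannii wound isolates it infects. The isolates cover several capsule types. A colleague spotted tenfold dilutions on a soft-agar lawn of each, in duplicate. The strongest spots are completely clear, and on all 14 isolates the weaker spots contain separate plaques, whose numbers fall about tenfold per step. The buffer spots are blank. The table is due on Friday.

Can I fill in the table from the plates alone? With this species, I would hesitate over any isolate that showed nothing, or whose clearing faded on dilution without ever breaking into plaques. A phage can multiply in broth on such an isolate, and clearing can happen with or without multiplication. I would have to passage a low dose in liquid and titre it on a strain where it plaques before making the call.

Looking down the records, though, I have no isolate like that. All 14 give separate plaques, and the counts follow the dilutions. Each plaque grew from one infectious particle through repeated rounds of infection, so replication is already demonstrated. The clear patches at the strong end do not weaken that evidence, and three days of transfers would change no entry.

I will therefore count the readable spots, calculate PFU/ml as plaques divided by the product of spot volume in ml and dilution, and list all 14 isolates as hosts. I will label the column as a lawn result and send it off.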